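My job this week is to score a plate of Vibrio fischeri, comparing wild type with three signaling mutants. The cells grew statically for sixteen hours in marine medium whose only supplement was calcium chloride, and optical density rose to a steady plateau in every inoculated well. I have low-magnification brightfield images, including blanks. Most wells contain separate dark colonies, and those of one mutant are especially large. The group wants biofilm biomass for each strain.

Is there any reason to distrust the big colonies? I would worry if phage had lysed much of the population. Under those conditions, strains short of matrix can form large aggregates that get counted as biofilm, and I would calibrate against an infected matrix-null strain to exclude them.

These cultures received only calcium, though, and their density never fell. There was no wave of lysis to produce such aggregates, so ordinary segmentation is appropriate. An upper size limit would throw away the large colonies, which may be the most interesting result on the plate.

I'll invert the images, subtract the background, smooth lightly, and apply a single threshold that leaves the blanks empty. Then I'll overlay a few masks from each strain to make sure that faint colonies and the centers of large ones are captured. Biomass will be the summed inverted intensity inside the mask, with the biggest objects included. I'll report each mutant relative to wild type, along with the spread among replicate wells.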